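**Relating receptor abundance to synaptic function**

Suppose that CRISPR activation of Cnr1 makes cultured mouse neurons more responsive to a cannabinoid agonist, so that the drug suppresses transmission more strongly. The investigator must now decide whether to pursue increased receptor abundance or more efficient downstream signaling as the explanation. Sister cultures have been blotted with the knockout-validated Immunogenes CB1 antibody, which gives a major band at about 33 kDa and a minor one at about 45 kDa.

Calculate a separate fold change for each band, taking ~45 kDa as the primary measure. Within the linear range, divide each loading-corrected intensity by the corresponding control average.

Activation can multiply this minor band roughly two- to fivefold while the ~33 kDa band remains near baseline, although both require the gene. Using the major band or combined signal would suggest little extra receptor and wrongly favor a signaling explanation. A rise at ~45 kDa keeps abundance a plausible cause.

Evidence across laboratories is mixed, so check with another antibody before choosing a mechanism to pursue.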